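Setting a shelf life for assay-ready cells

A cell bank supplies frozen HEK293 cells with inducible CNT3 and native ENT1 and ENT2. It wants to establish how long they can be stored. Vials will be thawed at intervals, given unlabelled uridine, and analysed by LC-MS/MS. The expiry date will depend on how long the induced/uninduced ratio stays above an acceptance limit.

The usual choice, blocking both ENTs with dipyridamole, can inflate the uninduced signal and leave little room to detect deterioration. Mass spectrometry also detects cellular uridine, which may become trapped, although this mechanism is untested. Before starting storage, compare no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole, each with substrate-free blanks to reveal retention. Adopt the widest induced/uninduced ratio, calculated without blank subtraction. For uridine, expect this from NBMPR. Derive the acceptance limit from known-good batches under that condition, and compare inhibitors afresh for any other substrate.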